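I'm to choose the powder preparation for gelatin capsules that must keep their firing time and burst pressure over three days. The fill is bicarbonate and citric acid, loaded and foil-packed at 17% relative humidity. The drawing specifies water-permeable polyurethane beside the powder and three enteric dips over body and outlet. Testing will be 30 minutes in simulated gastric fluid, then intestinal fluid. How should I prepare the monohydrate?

My instinct is to dry it, but that slows the pressure rise behind a seal made of something that water softens. If the seal is soaking meanwhile, it probably loses strength and lets go at a lower pressure. With lacquered walls and a naked gelatin outlet, taking away the acid's water forfeits about 60% of the burst.

Will this outlet be exposed while it waits? No, the enteric layer stays on in gastric fluid, while the polyurethane admits water to the powder. Pressure gets its half hour to build before the covering dissolves in intestinal fluid. These are the conditions in which dried acid works, and drying gives me the steady timing I need.

I'll vacuum-dry the acid at 55 °C for three nights, then fill, pack and test as specified.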